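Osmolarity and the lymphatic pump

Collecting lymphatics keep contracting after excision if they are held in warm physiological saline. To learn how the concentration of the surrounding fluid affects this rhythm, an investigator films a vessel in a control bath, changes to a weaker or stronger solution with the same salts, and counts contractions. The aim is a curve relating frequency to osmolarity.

The solute used to vary osmolarity matters most. Sorbitol seems inert, yet in rat diaphragm, substituting it for 16.5 or 33 mM glucose lowers frequency by roughly a fifth or a half within 10 minutes at unchanged osmolarity. Its dose would rise along the curve, a confound that baseline normalization cannot remove. Use mannitol instead.

First compare your glucose level with about 5 mM and choose one that does not suppress contractions. For rat diaphragm, mix 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl₂, 2 mM MgCl₂ and 16.5 mM glucose at pH 7.4. Adding 1, 16.5 or 33 mM mannitol gives about 290, 308 or 324 mOsm. Confirm by osmometer.

Next find how long the mannitol control matches an equally concentrated, non-suppressive glucose-only bath. Expect about 20 minutes in this tissue, and revalidate in others. All mannitol exposure counts, so equilibrate without it. Record 5 minutes in mannitol control, apply one test solution per specimen, and compare each minute with baseline and time-matched controls.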